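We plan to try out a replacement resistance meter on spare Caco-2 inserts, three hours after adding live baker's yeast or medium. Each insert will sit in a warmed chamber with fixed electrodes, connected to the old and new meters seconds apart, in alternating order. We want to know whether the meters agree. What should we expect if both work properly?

Electrode placement usually tops the list of worries, but yours are fixed. What catches my eye is yeast versus plain medium, since an addition can alter a signal through sheer presence and be credited with something subtler. Acid and base fed into a shallow well, for example, create swirls that look surfactant-driven even when no surfactant forms.

Live yeast likewise raise Caco-2 resistance nonspecifically for roughly six hours, possibly by gathering on top. That can disguise opening junctions, which is why barrier questions need tracer flux.

To mislead you, though, the rise must be interpreted as a change in junctions. You are comparing two measurements of the same insert, and any contribution from yeast is present in both.

Expect the yeast inserts to tend higher on both meters, with each pair agreeing within instrument tolerance. Go ahead as planned, and plot each pair's difference against its mean.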